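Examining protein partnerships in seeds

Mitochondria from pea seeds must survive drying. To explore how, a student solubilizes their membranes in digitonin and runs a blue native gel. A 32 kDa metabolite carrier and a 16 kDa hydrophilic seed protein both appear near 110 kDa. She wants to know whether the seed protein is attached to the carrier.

A protein's position on a native gel depends on its shape and everything traveling with it. Detergent and lipid can make a small monomeric carrier appear two or more times heavier than it is. A disordered seed protein can slow a genuine complex or produce a ladder by itself. Finding subunit combinations that total 110 kDa therefore settles little.

Measure the alternatives directly. Run each purified protein across several concentrations, using SDS gels to check that any ladder contains one polypeptide. Reconstitute the proposed complex, verify it and keep it cold. Crucially, give these standards the sample's detergent and lipid conditions, or spike them into the extract. Otherwise, purified carrier may run low and be wrongly dismissed.

Probe complete lanes for both proteins. If each reaches 110 kDa independently while their complex runs higher, favor separate species. Seek agreement from co-immunoprecipitation and, where available, null and rescued plants with measured expression.

Evidence from different labs is uneven, so verify these shifts in your own preparation and treat matches as provisional.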